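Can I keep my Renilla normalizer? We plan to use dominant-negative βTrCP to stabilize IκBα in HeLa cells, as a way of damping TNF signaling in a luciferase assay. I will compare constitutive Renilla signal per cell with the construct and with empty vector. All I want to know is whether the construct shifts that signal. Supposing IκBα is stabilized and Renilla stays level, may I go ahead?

A hasty write-up would turn "the construct leaves Renilla unchanged" into "βTrCP has no role in Renilla turnover," which this comparison cannot establish. In work on HIV-1 Vpu, dominant-negative βTrCP can rescue one target and miss another that requires the ligase, and that might extend to other systems. Someone trying to exclude βTrCP should therefore check with MLN4924 and dominant-negative Cullin1, then, if either rescues, knock out both paralogs and restore each separately.

Your question, however, is only whether this plasmid moves your normalizer. You are excluding no ligase, and comparing plasmid with empty vector measures exactly what you need. The ordinary check will do.

1. Seed equal numbers of cells and transfect the same amount of Renilla plasmid with either the construct or empty vector. Keep total DNA constant, and use the dose planned for the real assay.

2. Include wells with and without TNF for both plasmids, since stimulation can itself affect a supposedly constitutive promoter.

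3. Blot parallel wells shortly after stimulation to confirm that IκBα is protected.

4. Read Renilla at your intended harvest time, within the instrument's linear range. Subtract background and divide by cell number or total protein.

5. Decide beforehand how large a shift would matter, and repeat on independent days. Check that the ratio of construct to empty vector, with its confidence interval, falls within that margin.

If the signal holds steady, record that the construct does not appreciably alter Renilla under your conditions. Keep it as your normalizer and start the TNF experiments.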